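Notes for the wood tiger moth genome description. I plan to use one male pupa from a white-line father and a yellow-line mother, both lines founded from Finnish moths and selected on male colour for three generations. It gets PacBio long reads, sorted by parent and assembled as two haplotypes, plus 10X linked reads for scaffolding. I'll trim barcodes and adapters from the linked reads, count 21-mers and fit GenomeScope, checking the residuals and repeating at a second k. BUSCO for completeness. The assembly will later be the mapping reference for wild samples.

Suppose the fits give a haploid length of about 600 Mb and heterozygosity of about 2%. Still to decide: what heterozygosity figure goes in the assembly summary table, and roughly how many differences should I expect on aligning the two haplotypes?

The pupa carries one chromosome set from each parent, fixed at fertilisation. Metamorphosis, handling and the wait before freezing change its gene expression and tissues, but leave those sequences essentially untouched. As a male it is ZZ, so there is no W or single-copy Z to distort the k-mer peaks. The DNA measured still represents the two haplotypes of interest.

Its ancestry could matter more, because selection in small lines removes variation, while crossing diverged lines can raise heterozygosity. However, three generations allow negligible new mutation, and inbreeding within either line is largely undone by the cross. Each haplotype remains a mosaic of wild Finnish chromosomes, so the pair should differ about as much as two drawn from the wild. Colour selection could enrich differences near the colour locus, but even an extra percentage point across 10 Mb would add under 0.02 points genome-wide. A material shift would require closely related parents or strongly differentiated founders, and neither is suggested. In any case, the table describes this individual.

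GenomeScope also assumes scattered substitutions, whereas real differences cluster and include indels, and repeats are poorly represented. This makes its estimate approximate, but with clean residuals and agreement at a second k there is no reason to expect a severalfold error. Its output is already a per-base rate and needs no further conversion for k or ploidy.

The table should give heterozygosity as about 2%, labelled as a GenomeScope 21-mer estimate for the sequenced male. Aligning the haplotypes should reveal roughly 12 million differences, from 0.02 × 600 Mb, or one per 50 bases. The observed count will scale with the length that aligns, and counting every base within large indels would give a higher figure. Diversity in wild populations can be estimated later from the mapped samples.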